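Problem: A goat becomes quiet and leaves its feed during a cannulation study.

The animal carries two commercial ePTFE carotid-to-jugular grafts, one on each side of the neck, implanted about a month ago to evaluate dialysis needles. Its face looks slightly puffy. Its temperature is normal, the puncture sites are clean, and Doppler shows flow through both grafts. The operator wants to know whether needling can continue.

Stop and call the veterinarian as an emergency. Both jugular outflows may have narrowed, which can cause brain edema while the grafts still flow. Standard ePTFE can provoke this just as engineered materials can. Image both veins at and beyond the anastomoses, and apply your humane endpoints without waiting for occlusion. In future animals, place a single graft and leave the other jugular intact as a reserve. Evidence is limited and varies among laboratories, so confirm the cause from the scans and, if the goat dies, from its veins and brain.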